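**Keep copper out of Griess nitrate analyser intakes**

A copper antifouling filter makes a Griess nitrate analyser read low in estuarine water, losing anywhere from a fifth to most of the signal. The tidal pattern survives, so the data look plausible. Routine checks mislead because a cadmium-reduction analyser tolerates Cu(II) spikes below roughly millimolar levels. It can read correctly through copper in river water, standard seawater and their mixture, yet read low in real estuarine water. With vanadium(III) chloride reduction, copper interferes at a few micromolar, even in clean standards. Onboard standards that bypass the intake miss the copper exposure altogether.

One possible cause is that Cu(I), formed by vanadium or stabilised by thiols and chloride, destroys the assay's diazonium intermediate. Copper may also, or instead, disrupt nitrate reduction, as is likely with vanadium. The remedy is the same either way.

Use a copper-free intake filter, such as a 0.45 µm polyethersulfone syringe filter. This gives up copper's antifouling action, so try regular filter replacement. Choose a plastic holder and guard as a precaution. Flag earlier data collected through copper. The bias varies and tends to worsen with salinity, so do not apply a fixed correction.

If you must keep a copper part, run the same freshly collected site water through plastic, copper, then plastic intakes. Use high-tide and low-tide water, realistic standing times and triplicates. The first plastic result must match an independent, copper-free analysis; otherwise, service the analyser. If copper reads below that result beyond replicate scatter, remove it and recheck nitrate recovery. If all agree, keep the part provisionally and compare field readings with independently analysed samples collected away from the intake. This detects bias without identifying its cause.

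The field bias is established for copper filter assemblies in one estuarine system. With cadmium reduction, copper filters also lower readings in artificial seawater containing milligram-per-litre levels of the thiol glutathione. Do not assume that other waters, or copper guards, alloys and paints near the intake, are safe.

Ordinary ambient copper is too dilute to need a correction. A copperised cadmium column remains a suitable reductant, but its coating does not show that copper is safe upstream. A copper guard remains reasonable on a reagent-free ultraviolet nitrate sensor, which has no assay chemistry to disrupt. For a Griess nitrate analyser, build the intake from plastic.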